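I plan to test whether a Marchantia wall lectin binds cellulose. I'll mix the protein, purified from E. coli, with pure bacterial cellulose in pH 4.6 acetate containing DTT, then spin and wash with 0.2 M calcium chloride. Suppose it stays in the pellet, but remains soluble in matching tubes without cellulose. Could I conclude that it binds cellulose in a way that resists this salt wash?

Best answer: Most people would ask about precipitation, but your cellulose-free tubes cover that. A subtler issue is that you are interpreting poor extraction under conditions where the reducing agent is weak. Unchecked oxidation can generate compounds that attach to proteins and make them difficult to recover. Wall preparations from Marchantia thalli brown in acid despite DTT, probably through oxidases acting on retained phenolics, which is why the reductant TCEP is added before grinding them.

That chemistry needs plant phenolics to oxidize, and your tubes contain none. The protein is recombinant and the cellulose is pure, so nothing from a thallus enters the assay.

Yes, you could conclude that it binds under these conditions. Keep your buffer, run equal proportions of supernatant, wash and pellet on a gel, and report the fraction retained.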